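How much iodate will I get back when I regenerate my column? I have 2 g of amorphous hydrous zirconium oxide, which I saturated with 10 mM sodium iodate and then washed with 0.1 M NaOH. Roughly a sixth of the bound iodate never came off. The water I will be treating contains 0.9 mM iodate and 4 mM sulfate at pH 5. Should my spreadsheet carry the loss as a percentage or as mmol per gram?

Use neither, because that loss belongs to the way you loaded the column. Concentrated iodate without competitors leaves a residue that resists alkali. With water like yours, expect the column to bind well under half as much, but to release nearly all of it.

Carrying over the percentage would understate recovery. Subtracting a fixed amount per gram is worse, since that amount could equal your whole working load and predict almost no recovery from a column that strips cleanly. Sites that hold iodate stubbornly need not fill first, and sulfate may keep iodate off them.

Get the spreadsheet value this way.

1. Pack fresh oxide and feed it your actual water at pH 5. This choice matters most. If you make a simulant, keep both the 0.9 mM iodate and the 4 mM sulfate, since chloride and nitrate compete too weakly to substitute.
2. Collect fractions until the outlet iodate settles at the inlet value. Calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ is the feed concentration, C the fraction concentration, ΔV the fraction volume and m the oxide mass. Sulfate can displace iodate and push C above C₀, so keep the negative terms.
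3. Rinse briefly and strip with 0.1 M NaOH until release is negligible. Recovery is the amount released divided by qm. Check any shortfall by measuring iodine on the solid.
4. Rinse again and pass 0.1 M HCl until the outlet and inlet pH agree. Without the acid, expect to lose much of the next cycle's uptake.
5. Run several cycles and list the first separately, since fresh oxide can return less even with sulfate present.

It is not settled how much of the improvement comes from sulfate and how much from lower iodate concentration. You can find out by loading at 0.9 and 10 mM, each with and without sulfate, and stripping all four identically.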